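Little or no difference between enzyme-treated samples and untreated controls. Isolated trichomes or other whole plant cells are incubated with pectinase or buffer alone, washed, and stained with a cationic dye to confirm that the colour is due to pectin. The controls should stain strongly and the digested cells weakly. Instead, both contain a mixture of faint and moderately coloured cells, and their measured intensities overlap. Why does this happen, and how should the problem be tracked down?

The weak controls are the main clue: most likely the dye is not reaching the wall evenly. An intact cuticle hinders dye and, even more so, enzyme, so colour reflects each cell's damage. Next most likely, pectin has already been lost during chelator isolation or the buffer incubation. Staining may also be suppressed by salt or low pH. Inactive enzyme would explain the overlap, but not the faint controls.

Get the controls staining first. Compare freshly isolated and buffer-incubated cells, including some deliberately cut, after rinsing in water. Try 0.05% toluidine blue and, separately, 0.02% ruthenium red. Give gently stirred Arabidopsis trichomes about an hour in toluidine blue. Vortexed ones stain in five minutes, probably because damage lets dye in, and other cells need their own time course. Suspect pectin loss only if both ruthenium red and prolonged toluidine blue are weak.

Colour that stays concentrated at cut ends indicates poor access, so dewax with ethanol or chloroform and methanol, or use cut cells. If fresh cells stain better, shorten the buffer incubation. If everything is still faint, try fresh dye, brief water washes and cells detached without chelator.

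Then repeat the digestion with fresh enzyme at its recommended pH, usually 4 to 5 for fungal pectinase, alongside a boiled enzyme control. Wash out chelator beforehand, especially with pectate lyase, which needs calcium and alkaline buffer. Include a thin stem section to confirm activity, and image everything at fixed settings.

If active enzyme still leaves accessible walls coloured, the dye may be binding other polyanions or resistant pectin. Label sections with LM19 and LM20 antibodies to check directly.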